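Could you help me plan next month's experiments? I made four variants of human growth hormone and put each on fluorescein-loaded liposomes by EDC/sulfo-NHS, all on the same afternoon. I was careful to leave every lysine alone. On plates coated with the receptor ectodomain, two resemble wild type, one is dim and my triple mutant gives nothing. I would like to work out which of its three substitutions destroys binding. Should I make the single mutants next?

Ordinarily you would dissect the triple mutant, but that assumes its blank wells reflect lost binding. Even with lysines preserved, substitutions can erase a functional protein's signal, probably through sparse or misoriented coupling.

First, remake wild type and all four variants with one terminal Avi-tag clear of the receptor contacts. Label with BirA, wash out leftover biotin and verify labeling. Titrate each onto the same streptavidin liposome stock, then compare at matched molar loading, without passing the signal maximum. Make the single mutants only if the defect survives this change of attachment.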